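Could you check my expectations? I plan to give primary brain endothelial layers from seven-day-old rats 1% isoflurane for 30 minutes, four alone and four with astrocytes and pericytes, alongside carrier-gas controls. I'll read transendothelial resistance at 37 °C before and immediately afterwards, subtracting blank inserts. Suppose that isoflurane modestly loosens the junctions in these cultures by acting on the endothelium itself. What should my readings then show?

Resistance across these layers mostly reflects how easily ions pass between the cells, so looser junctions mean a lower reading. Subtracting the blank and multiplying by membrane area gives you the layer's value in Ω·cm². Reading at 37 °C both times keeps temperature out of the comparison, and the carrier-gas controls capture the effects of gassing and handling.

Dying cells would also lower resistance, so could a fall just be toxicity? Isoflurane would have to damage or detach cells within half an hour. At 1%, it gives roughly 0.2–0.3 mM in warm medium, which is below the level needed for surgical anaesthesia in a rat and one that brain endothelium routinely tolerates for much longer. Injury in culture generally takes higher concentrations for hours. With this dose and an immediate reading, cell death isn't a credible explanation.

Then there are the two culture types. Astrocytes and pericytes usually tighten the barrier, so the co-cultures should start higher. But if isoflurane acts on the endothelium itself, its target is present in both, and neither needs the supporting cells to respond. The co-cultures may lose more ohms simply because they start with more, so I'd express each insert as a percentage of its own baseline and compare it with the matching carrier-gas group. The percentages needn't be identical, since the same added leak counts for more in a tighter layer, and four inserts per group will only give a rough comparison of their sizes.

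You should therefore see a modest fall in resistance immediately after isoflurane in both the endothelium-only layers and the co-cultures, while the controls stay near baseline or dip less. The fall in the endothelium-only layers is the result that shows astrocytes and pericytes aren't required for the effect.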